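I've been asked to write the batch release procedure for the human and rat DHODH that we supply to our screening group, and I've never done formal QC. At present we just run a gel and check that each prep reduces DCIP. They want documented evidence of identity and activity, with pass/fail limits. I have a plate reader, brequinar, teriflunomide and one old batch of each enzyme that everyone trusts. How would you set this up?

Base release on three tests, run alongside the trusted batch of the same species. Aliquot those references now and store them at −80 °C.

1. For purity, run 2 µg on a gel and require the correct size and at least 90% by densitometry.
2. For activity, follow 60 µM DCIP at 600 nm and 25 °C in 50 mM Tris pH 8, 150 mM KCl and 0.1% Triton X-100, with 1 mM dihydroorotate and 100 µM decylubiquinone. Start near 10 nM enzyme and subtract a no-substrate blank. Require 70 to 130% of the reference specific activity, with triplicate CV below 10%.
3. For identity, run ten-point, threefold dilutions of both inhibitors from 10 µM. Brequinar is much more potent against human enzyme and teriflunomide against rat, so together they expose swaps. Both inhibit either species at the top dose, so requiring resistance there would reject good batches. Require each IC50 within threefold of the matching reference, keeping enzyme and substrate concentrations fixed because tight binding and competition shift the values.

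Treat these limits as provisional. Run both references together on at least three separate days to check that the limits exceed normal scatter and that the human and rat IC50 ranges do not overlap, and confirm each reference once by mass spectrometry.

Use a one-page certificate recording batch, results, limits, raw data location and two signatures. Specify that an out-of-range reference invalidates the run, while a failing batch is quarantined and investigated before any retest.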